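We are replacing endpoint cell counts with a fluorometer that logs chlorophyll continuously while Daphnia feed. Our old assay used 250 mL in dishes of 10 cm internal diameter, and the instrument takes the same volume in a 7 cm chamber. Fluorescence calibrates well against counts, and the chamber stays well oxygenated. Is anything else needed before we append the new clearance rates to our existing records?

Yes, you need to measure the effect of the chamber itself. Water depth over diameter rises from roughly 0.3 to 0.9 with this move. Expect the animals to rest more, swim more slowly and clear less, which neither calibration nor good oxygen prevents.

If possible, fit a chamber with the old proportions. Otherwise, run both shapes together, each with about six grazed vessels and six without grazers, matching animal size, stocking, food and mixing. Determine the clearance difference before merging records. Agreement between the grazer-free vessels cannot show that the animals feed alike.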